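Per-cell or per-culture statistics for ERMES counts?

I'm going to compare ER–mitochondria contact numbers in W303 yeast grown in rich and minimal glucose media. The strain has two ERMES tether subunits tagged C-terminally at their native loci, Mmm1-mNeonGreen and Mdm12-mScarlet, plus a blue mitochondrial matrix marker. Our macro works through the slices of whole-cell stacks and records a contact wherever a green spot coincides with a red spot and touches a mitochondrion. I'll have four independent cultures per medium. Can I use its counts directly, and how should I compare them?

Yes, use the counts directly, and treat the culture as your replicate.

Mmm1 counts mislead when every spot is taken for a contact. In W303, about a quarter of cells with a C-terminal tag on Mmm1 have spots that lie away from mitochondria and lack detectable partner subunits. Your macro, however, records a spot only when it touches a mitochondrion and has Mdm12 with it. Whatever the explanation for those other spots turns out to be, they fail both requirements and never reach your table.

The rest is an ordinary comparison.

1. Grow the four cultures in each medium to the same growth stage. Image both media in each session, so that a difference between days doesn't look like an effect of the medium.
2. Collect stacks of live cells with the same illumination, exposure and slice spacing throughout. Choose fields in transmitted light, so that the spots don't influence your choice.
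3. Outline the cells, leaving out any cut off by the edge of the image. Decide beforehand whether a bud counts with its mother, and apply that rule everywhere.
4. Run the macro with the same settings on every stack. Keep cells with a count of zero in the table.
5. For each culture, divide the total recorded contacts by the number of cells scored. This gives four values per medium.
6. Plot those eight values, with the individual cell counts behind them if you like. Cells from one flask share their history, so treating them as independent replicates would overstate your precision.
7. Compare the culture means with Welch's t-test, or a paired test if you paired cultures by day, and give the difference with a 95% confidence interval.

Describe the macro's definition of a contact in your methods, and run the experiment with the strain and macro you have.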